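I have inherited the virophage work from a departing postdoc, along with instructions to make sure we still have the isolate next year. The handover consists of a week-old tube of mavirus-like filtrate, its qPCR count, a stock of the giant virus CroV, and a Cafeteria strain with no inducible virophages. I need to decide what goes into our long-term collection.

My instinct is to freeze the tube, but that reportedly destroys infectivity, and qPCR would still detect DNA from dead particles. Although the evidence is slight, I won't gamble our only stock. This virophage can integrate, so I can freeze it inside its host's genome.

This week I'll remove CroV with two 0.22 µm filtrations and give the Cafeteria several doses of filtrate alone. CroV would kill the cells I want to keep. After a week of transfers on alternate days, I'll assay washed cells for polymerase B. I want 0.1–0.3 copies per genome, where most carriers should have a single copy. Most cells will have none, so I must clone, using several plates at 0.3 cells per well. I'll cryopreserve the positives alongside untreated host.

Getting particles back requires CroV, which I'll keep refrigerated and renew every few months. I'll induce revived cells at a multiplicity of infection (MOI) of 0.01–0.1, filter twice, and amplify once in untreated host with CroV at MOI 0.1. Virophage stays at MOI 0.01 or below, because excess inhibits the virus it depends on. The job is finished only when a frozen vial yields virophage that multiplies with CroV and not without it.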